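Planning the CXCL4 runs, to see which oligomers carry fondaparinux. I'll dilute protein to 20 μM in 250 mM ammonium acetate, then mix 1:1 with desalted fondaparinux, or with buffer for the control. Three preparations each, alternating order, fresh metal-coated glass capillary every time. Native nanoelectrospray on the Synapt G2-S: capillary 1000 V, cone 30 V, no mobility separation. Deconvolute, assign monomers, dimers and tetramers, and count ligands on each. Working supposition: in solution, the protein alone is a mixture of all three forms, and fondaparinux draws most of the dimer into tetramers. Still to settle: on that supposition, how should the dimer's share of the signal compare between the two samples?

Both samples contain 10 μM protein after mixing, so dilution shifts their oligomer equilibria equally. Under the supposition, fondaparinux removes most of the dimer from solution. The question is whether the measurement could restore enough dimer signal to conceal that loss.

One possibility is that activation inside the instrument splits tetramers into halves. To erase the difference, this would have to regenerate about as much dimer as the ligand had removed. A 1000 V nanospray with a 30 V cone is gentle, assuming the usual low trap and transfer energies. Activated protein complexes also commonly eject a highly charged monomer, leaving a trimer. A dimer of dimers with small, disulfide-bonded subunits can split symmetrically, but extensive splitting is unlikely here, especially with a polyanion making electrostatic contacts that hold strongly in the gas phase. Fondaparinux's labile sulfates offer a useful indicator, since extensive 80 Da losses would reveal harsh conditions.

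A second concern is that signal shares differ from solution fractions. Oligomers ionise and transmit with different efficiencies, and ligand binding can alter their response. Without mobility separation, some peaks also coincide, such as a dimer and a tetramer carrying twice the charge and twice the ligand count. Odd tetramer charge states and the approximately 1.5 kDa ligand increments help resolve these assignments. The remaining bias limits absolute quantification, but it would have to favour the dimer severalfold, specifically in the ligand sample, to cancel the loss of most of that population.

The dimer's share should therefore be clearly lower with fondaparinux than in the control, with a corresponding rise in tetramer signal, largely as ligand-bound species. Free and bound forms should be summed for each oligomer before comparison. The direction of the change should be reliable, although its size will only approximate the change in solution.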